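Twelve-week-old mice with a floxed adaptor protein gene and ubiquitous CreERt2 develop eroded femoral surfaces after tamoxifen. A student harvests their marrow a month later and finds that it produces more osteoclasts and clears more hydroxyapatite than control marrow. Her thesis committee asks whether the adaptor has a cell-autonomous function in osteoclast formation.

Delete the gene in the dish, using macrophages from mice that have never had tamoxifen. The reason emerges from writing out what determines a well's outcome:

Outcome = donor baseline + former environment + gene loss + treatment.

The student's comparison changes both middle terms together. Signals in the mutant mouse may have left precursors more responsive or more abundant, so former environment could supply her whole result. Matching cell numbers leaves that term intact.

Splitting one preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, ahead of RANKL, makes the first two terms cancel. Gene loss and treatment remain. Doing likewise with Cre-negative littermates isolates treatment, which gives:

Gene loss = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

This requires real loss of the adaptor and an unsaturated response, so she should immunoblot and include submaximal RANKL. An estimate matching her first result supports autonomy. A confidence interval close around zero, excluding that result, favours another cell type, although the dish may lack a signal that the adaptor needs in order to act.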